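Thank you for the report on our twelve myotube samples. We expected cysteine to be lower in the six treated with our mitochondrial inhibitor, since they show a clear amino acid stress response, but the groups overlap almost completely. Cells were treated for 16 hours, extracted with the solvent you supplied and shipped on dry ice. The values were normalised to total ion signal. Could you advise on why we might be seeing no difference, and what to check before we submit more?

Cysteine may really be unchanged. Mitochondrial inhibitors can trigger this stress response through DELE1 and HRI, or aspartate and asparagine depletion, and ATF4 then boosts cystine uptake, potentially restoring cysteine by 16 hours.

- Check the existing data for aspartate, asparagine, pyruvate and glutathione, and confirm that cysteine is well above the blank.
- Renormalise to protein or DNA if available, since total ion signal can hide broad decreases.
- Confirm whether the solvent contained N-ethylmaleimide. Without it, oxidation can erase differences even with dry ice shipping.

Next, pilot 2, 6 and 16 hours with N-ethylmaleimide, labelled cysteine standard and a cystine-starved control. If that control drops and treated cells don't, accept that total available cysteine is unchanged, or trace labelled cystine to test turnover. If your inhibitor raises pyruvate, free cysteine might still be lower, because pyruvate binds it and N-ethylmaleimide reverses that binding. Check underivatised extracts for their thiazolidine adduct.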